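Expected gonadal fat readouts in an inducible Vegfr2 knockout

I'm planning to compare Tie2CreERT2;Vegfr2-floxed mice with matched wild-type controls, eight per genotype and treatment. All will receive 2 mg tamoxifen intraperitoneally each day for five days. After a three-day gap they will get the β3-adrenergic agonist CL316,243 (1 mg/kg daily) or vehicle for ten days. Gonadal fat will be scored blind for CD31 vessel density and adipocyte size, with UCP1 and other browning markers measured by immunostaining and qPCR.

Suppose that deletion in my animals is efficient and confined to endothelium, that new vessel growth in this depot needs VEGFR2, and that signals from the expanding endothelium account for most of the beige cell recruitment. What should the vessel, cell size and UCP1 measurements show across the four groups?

CL316,243 acts directly on adipocyte β3-adrenoceptors, driving lipolysis and VEGF production. Under the stated assumptions, VEGF then expands the endothelium through VEGFR2, and that endothelium supplies most of the signal for beige recruitment. Deletion should interrupt this sequence while leaving the initial adipocyte response intact.

One concern is that knockouts might receive a weaker effective stimulus through reduced β3-adrenoceptor expression or signalling. To explain a large loss of browning, that reduction would have to be substantial. Deletion is confined to endothelium and induced only shortly before treatment, and 1 mg/kg is a strong dose, so a modest indirect change in receptors or delivery is unlikely to matter. Adrb3 expression or acute glycerol release could confirm this if needed.

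Tamoxifen is another consideration, because it persists in fat beyond three days and can itself alter adipocyte size and browning. All groups receive it, however, so it may shift the baseline but is unlikely to create a genotype difference in the agonist response.

The two vehicle groups should therefore look similar, with large unilocular adipocytes, little UCP1 and baseline CD31 density, perhaps slightly lower in knockouts. Agonist-treated wild types should show markedly denser vessels, smaller and often multilocular adipocytes, and strong induction of UCP1 protein and transcript, along with markers such as Cidea and Cox8b. Agonist-treated knockouts should show little vessel growth, far fewer multilocular cells and much weaker UCP1 and marker induction, though probably still above vehicle. Their adipocytes should be intermediate in size because direct lipolysis continues. That shrinkage can slightly raise vessels per area, so vessels per adipocyte is a useful companion measure. The expected result is a genotype-by-treatment interaction, with both angiogenesis and browning strongly blunted in the knockout.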